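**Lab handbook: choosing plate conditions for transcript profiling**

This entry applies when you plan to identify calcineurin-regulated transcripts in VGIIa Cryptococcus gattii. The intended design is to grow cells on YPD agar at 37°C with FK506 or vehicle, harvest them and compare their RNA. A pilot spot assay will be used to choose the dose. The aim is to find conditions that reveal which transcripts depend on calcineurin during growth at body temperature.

Calibrate the pilot against deletion mutants. In at least one VGIIa strain, FK506 only modestly impairs growth on agar at 37°C, whereas loss of the calcineurin catalytic subunit clearly does. Cyclosporin A also falls short, by a less certain margin. Whether transcript responses show a similar gap is unknown, so do not assume that treated cells represent cells without calcineurin.

1. **Make two independent deletion mutants of your strain and of a sensitive control.** These define what losing calcineurin looks like, and the control confirms that your drugs work.

2. **Spot fivefold dilutions of parents and mutants.** Use YPD alone, with 1 µg/mL FK506 and with 100 µg/mL cyclosporin A, for 48 hours at 24°C and 37°C. The cooler plates separate heat sensitivity from generally poor growth.

3. **Compare the strains in liquid.** Start triplicate shaken YPD cultures at 0.2 OD600/mL and follow them for 96 hours at both temperatures. The tolerant strain described above needs calcineurin less than sensitive strains do on agar, yet its mutants are about as impaired as theirs in liquid at 37°C. Record both outcomes, because one setting cannot speak for the other.

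4. **Test the proposed treatment.** Spot again with vehicle, the standard dose and a higher soluble dose, with and without pretreatment. More drug or earlier exposure is worth trying but may not close the gap.

5. **Apply two requirements.** The treated parent must drop to the level of the untreated mutant, which shows that the treatment reproduces the growth defect. The treatment must also leave the mutant no worse at either temperature. Added harm would point to an effect outside calcineurin, a possibility with FK506, and could put unrelated transcripts on your list.

If a treatment meets both requirements, harvest RNA under exactly those conditions and include the mutants as a reference. Otherwise, profile the two mutants against their parent.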